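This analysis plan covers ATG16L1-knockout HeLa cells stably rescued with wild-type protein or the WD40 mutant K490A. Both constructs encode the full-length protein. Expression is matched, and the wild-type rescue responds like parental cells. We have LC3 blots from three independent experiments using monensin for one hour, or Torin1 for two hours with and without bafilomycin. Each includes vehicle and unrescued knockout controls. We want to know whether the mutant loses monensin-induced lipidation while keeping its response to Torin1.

**Rationale.** WD40 mutants become hard to interpret when the propeller is broken or missing. Removing one repeat can wipe out canonical lipidation and stop FIP200 from binding its retained site. Removing the whole domain does less harm, yet can postpone induction by hours and depress basal turnover. Such constructs call for a long time course and a separate degradation assay. Our mutant changes one surface residue and retains all seven repeats, so the standard endpoint comparison is appropriate.

**Steps.**

1. We will quantify LC3-II from unsaturated exposures and divide each value by its lane's loading control.
2. We will confirm that the knockout lacks appreciable LC3-II and that the wild-type rescue responds to both drugs.
3. We will calculate canonical flux as normalized LC3-II with bafilomycin minus normalized LC3-II without it. The Torin1 response will be flux with Torin1 minus flux with vehicle.
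4. We will estimate single-membrane lipidation as normalized LC3-II with monensin minus that with vehicle. This arm omits bafilomycin, which inhibits that form of lipidation.
5. We will compare mutant and wild-type responses within each experiment, then report the mean difference and its confidence interval for each drug. Independent experiments will be the units of replication.

**Interpretation.** A reduced monensin response alongside a comparable Torin1 response will be read at face value, as a selective defect in single-membrane lipidation. If the interval for Torin1 is too wide to exclude a meaningful loss, we will report that comparison as inconclusive. If both responses fall, we will report that the substitution is not selective under our conditions.

**Limits.** Findings on WD40 mutants vary among laboratories and may not transfer between cell systems. Anyone adopting this plan should check the Torin1 arm in their own lines before calling the canonical response spared. The existing blots provide that check here, and analysis can proceed without further samples.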